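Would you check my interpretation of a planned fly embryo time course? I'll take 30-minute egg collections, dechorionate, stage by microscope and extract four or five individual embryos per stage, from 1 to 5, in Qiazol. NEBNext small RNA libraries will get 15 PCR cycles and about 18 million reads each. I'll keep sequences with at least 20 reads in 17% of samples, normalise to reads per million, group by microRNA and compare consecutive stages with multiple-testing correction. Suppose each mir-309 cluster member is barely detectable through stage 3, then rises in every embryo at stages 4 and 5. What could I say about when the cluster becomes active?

Small RNA sequencing counts mature microRNAs, each of which appears as a family of closely related sequences, usually one or two dominant forms with minor length variants. Grouping adds these together, and reads per million expresses the total as a share of the library. An early embryo starts with maternally supplied RNA, so a microRNA that climbs from almost nothing is a good sign of new production.

A grouped total could mislead if one aberrant or over-amplified sequence supplied most of its reads. To explain your pattern, however, that would have to happen separately for every cluster member, in every embryo, at the same stages. Sporadic PCR outliers do not behave that way, and your filter already removes sequences confined to fewer than about four libraries. The members have different mature sequences but are cut from one primary transcript, so a joint rise is just what switching on that transcript should produce. Grouping does not threaten your interpretation.

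You could say that mature mir-309 cluster microRNAs begin to accumulate between stages 3 and 4, and that the cluster is active by stage 4, the syncytial blastoderm. That corresponds to nuclear cycles 10 to 13, roughly 80 to 130 minutes after fertilisation at 25°C. Their near absence at earlier stages indicates little maternal contribution of the mature forms, and the timing fits early zygotic transcription, ahead of the major wave of genome activation during cellularisation at stage 5. Transcription itself will start somewhat before the processed products become measurable.

A suitable sentence would be: “The mir-309 cluster is coordinately induced by stage 4, with expression continuing through stage 5, consistent with activation in the early wave of zygotic transcription.”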